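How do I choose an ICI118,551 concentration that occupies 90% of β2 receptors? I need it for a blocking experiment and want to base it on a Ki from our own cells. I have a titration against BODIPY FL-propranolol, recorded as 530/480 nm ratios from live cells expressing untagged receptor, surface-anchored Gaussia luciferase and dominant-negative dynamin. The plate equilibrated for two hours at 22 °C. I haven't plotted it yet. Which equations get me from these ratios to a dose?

The usual first move is to fit a sigmoid, convert its IC50 to Ki, and multiply by nine. Your incubation makes that IC50 suspect. At room temperature, low ICI118,551 concentrations push this bystander BRET signal above the tracer-only level, despite dominant-negative dynamin. The signal depends on how many receptors are at the surface, and stopping endocytosis doesn't stop more from arriving. That explanation hasn't been tested, but the hump is consistent for this pair, and any fitting error passes straight into your dose.

Repeat the titration on ice:

1. Transfect receptor, luciferase and dynamin mutant plasmids at about 20:1:5. You need good receptor expression, since the entire tracer signal is only about 0.01–0.03 BRET units.
2. Add 300 nM tracer and your dilution series in HEPES-buffered saline. Include wells without tracer, with tracer alone, and with saturating competitor.
3. **Keep the plate on ice for the full 2 hours.** This is the change that restores a normal curve.
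4. Add 5 µM native coelenterazine and read immediately, without washing. A reader at 27 °C is fine if you're quick.
5. Subtract the tracer-free 530/480 ratio and express everything as a percentage of tracer alone.
6. Look for a reproducible rise above 100% at low doses. Don't trim it or lock the top plateau. If it survives chilling, check for optical interference in cells without transfected receptor.
7. Fit a one-site curve if the decline is monotonic. Expect an IC50 around 10 nM, and confirm that a longer incubation doesn't shift it.
8. Measure the tracer's Kd on ice too, then calculate Ki = IC50/(1 + [tracer]/Kd).

With no competing ligand, occupancy = [I]/([I] + Ki), so 90% requires a free concentration of 9 × Ki. Cold can change affinity, so report the temperature and treat this as a starting dose to verify if your blocking experiment runs warm. Competing agonist will raise the amount needed.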